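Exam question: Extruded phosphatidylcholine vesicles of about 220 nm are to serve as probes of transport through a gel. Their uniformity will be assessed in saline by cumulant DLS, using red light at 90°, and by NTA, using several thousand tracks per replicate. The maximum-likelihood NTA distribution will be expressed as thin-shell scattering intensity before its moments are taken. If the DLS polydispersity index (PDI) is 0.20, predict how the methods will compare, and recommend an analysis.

Model answer: Poor counting statistics are the familiar objection to NTA, but thousands of tracks per replicate make that a minor concern.

More important is that the data are transformed before their breadth is assessed. Variance depends heavily on the members farthest from the mean. Any transformation that plays down those members can remove much of the variance while hardly moving the centre.

The thin-shell weight for these optics has its first peak near 225 nm, almost at the centre of this sample. It is slight for small vesicles and nil near 350 nm, so it probably suppresses both tails. Experience, rather than theory, supplies the amount: the converted relative variance is typically 40% below PDI, with a range of roughly 10–60%. The prediction is thus about 0.12, and possibly as little as 0.08, with no dependable improvement in the agreement of the means. The probes would seem nearly monodisperse, and differences in their mobility might be wrongly attributed to unevenness in the gel.

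The cross-check should use the NTA distribution in its original number weighting. Begin the iterative likelihood fit from a uniform distribution, and stop once chi-squared between observed and predicted histograms of mean squared displacement changes by under 1%. Compare the mean with the cumulant diameter, allowing it to be up to about 20% smaller. Compare variance divided by squared mean with PDI, expecting roughly 0.15–0.25. Such agreement would not prove either width true, but both should be reported with their weightings, and the probes treated as polydisperse.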